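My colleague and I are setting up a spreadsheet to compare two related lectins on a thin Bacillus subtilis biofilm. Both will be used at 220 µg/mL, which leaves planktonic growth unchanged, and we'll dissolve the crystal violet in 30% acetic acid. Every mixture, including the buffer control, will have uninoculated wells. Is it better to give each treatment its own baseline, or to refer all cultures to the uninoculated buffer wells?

Many readers would ask whether the lectins simply slow growth, but you've chosen a dose that doesn't.

The harder issue is that individual baselines describe each additive in isolation, and are then applied to a mixture in which it may behave differently. If the rest of the mixture damps the additive's signal, the treatment with the largest baseline suffers the largest undeserved deduction.

Imagine that one of your lectins clings to plastic more than its relative does, but that Bacillus degrades both or beats them to the surface. All the cultures could stain alike, while your spreadsheet declared the stickier lectin a specific inhibitor.

Coating is only the probable explanation, and your pair needs its own check. What is known is that a protein can produce more crystal violet staining without bacteria than with them, so its background can't be assumed to add, and removing it can invent inhibition.

Take the second route. Have the sheet chart every raw group first, then subtract uninoculated buffer from all cultures and test each lectin against the buffer culture across independent experiments. Give each lectin a separate interference column, holding its uninoculated reading minus uninoculated buffer.

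This route can err upward if some protein staining survives in the cultures, so read the two results together. A clear decrease can't come from extra retained dye. An increase smaller than the interference might, and calls for microscopy or viable counts of attached cells.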